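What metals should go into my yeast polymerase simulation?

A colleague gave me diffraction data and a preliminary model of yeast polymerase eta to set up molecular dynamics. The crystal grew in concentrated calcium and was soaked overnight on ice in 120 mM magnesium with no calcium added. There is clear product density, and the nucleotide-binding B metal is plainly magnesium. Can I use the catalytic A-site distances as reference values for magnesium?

Best answer: Identify that ion first, because those distances may mostly reflect calcium. A polymerase can retain around 70-80% calcium at A despite complete replacement at B. Product merely records earlier catalysis.

Re-refine A with calcium and magnesium sharing it, initially 0.7 to 0.3. Keep total occupancy within one and B-factors comparable to the coordinating atoms. Confirm the answer using different starting splits and an anomalous difference map, since evidence for retention is limited to another enzyme and yours may exchange fully. If calcium persists, choose a structure grown without it.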